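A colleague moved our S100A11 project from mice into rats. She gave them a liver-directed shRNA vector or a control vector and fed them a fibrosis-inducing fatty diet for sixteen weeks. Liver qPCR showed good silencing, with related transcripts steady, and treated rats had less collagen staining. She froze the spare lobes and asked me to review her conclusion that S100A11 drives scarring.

Most people would first back up the qPCR with a few days of siRNA in hepatocytes. Both checks can pass while missing a real problem: in mouse liver, prolonged S100A11 knockdown can lower S100A10 protein without lowering its mRNA. The evidence is narrow and may not extend to rats, so she should test her frozen lobes.

She should blot treated and control livers for both proteins with paralog-specific antibodies, normalize to loading, and divide by the control mean. Low S100A10 protein beside steady mRNA would suggest post-transcriptional loss. That could account for some of the reduced scarring, and could hide tumor protection in fatty liver.

If the protein is down, she needs rats with S100A10 alone silenced to a similar degree. Labs disagree on whether this worsens or eases steatosis, so those rats must establish the direction. Subtracting their effect would be unsafe, because contributions may not add. Restoring S100A10 and trying a second hairpin would test attribution. Meanwhile, her conclusion should credit the treatment.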